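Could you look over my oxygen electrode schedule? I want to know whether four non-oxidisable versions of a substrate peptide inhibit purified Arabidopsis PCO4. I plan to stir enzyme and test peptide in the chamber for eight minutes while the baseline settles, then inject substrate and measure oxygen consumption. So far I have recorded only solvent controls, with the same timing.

Let the baseline settle without the test peptide, then inject it and substrate from one syringe. Eight minutes alone with a mimic could raise PCO4 activity several-fold and disguise inhibition, whatever the detector. Solvent controls miss this because their enzyme never encounters the mimic.

Divide the initial oxygen consumption rate by that from a substrate-plus-solvent injection. If the ratio falls below one by more than control scatter, confirm with a concentration series injected the same way. Keep your original schedule for separate runs with their own controls. A higher ratio there suggests priming.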